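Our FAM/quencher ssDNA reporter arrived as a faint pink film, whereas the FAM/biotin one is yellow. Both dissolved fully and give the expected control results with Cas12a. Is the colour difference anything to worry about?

No, that colour difference is expected, and with both reporters dissolving fully and passing their controls, you can carry on using them.

FAM absorbs blue light and looks yellow, while biotin is colourless, so the FAM/biotin reporter shows only the fluorescein colour. A quencher is itself a strongly coloured dye. Common FAM partners such as BHQ-1 and Iowa Black FQ absorb green light and look pink to purple, which can mask the yellow. The faintness of the film reflects how little material there is and how thinly it dried.

A few habits will keep both working well:

- Store concentrated stocks, typically 100 µM in nuclease-free low-EDTA TE at pH 8, in small aliquots at −20 °C, protected from light.
- Compare fluorescence in the same buffer each time, because FAM becomes dimmer below about pH 7.
- Record the signal from reporter alone and from a fully cleaved positive control at fixed reader settings. A later rise in the reporter-only background suggests degradation and is your cue to open a fresh aliquot.

If you put both in a reader, expect the FAM/biotin reporter to be bright even when intact, since it has no quencher.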